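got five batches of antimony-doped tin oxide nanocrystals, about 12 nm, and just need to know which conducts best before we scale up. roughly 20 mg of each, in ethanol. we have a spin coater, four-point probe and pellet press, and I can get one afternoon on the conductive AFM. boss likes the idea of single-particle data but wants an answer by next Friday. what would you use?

I'd use the four-point probe on spin-coated films. It averages over many particles and leaves material for repeats. Single-particle currents at 12 nm depend so heavily on tip contact that one afternoon is unlikely to rank five batches. On some setups, leakage to the substrate can also mimic conduction at that height, so you'd first have to check yours with insulating and conducting reference particles.

1. Adjust each dispersion to about 20 mg/mL and sonicate. Keep any washing identical, since organic residue can dominate resistance.
2. Make three films per batch on clean 15 mm glass squares, never ITO. Start with three 50 µL coats at 2000 rpm for 30 seconds, drying at 120 °C between coats. This uses about 9 mg, so rehearse with one film first.
3. Heat them together at your intended processing temperature, or 150 °C for an hour if undecided. A much hotter anneal could change the ranking.
4. Measure sheet resistance at five spots near each centre, reversing the current and correcting for sample size.
5. Spend the AFM afternoon measuring thickness across scratches. Multiply by sheet resistance to get resistivity, and call batches tied if their replicates overlap.

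If the films crack or read out of range, dry the remainder and press pellets in a 3 to 5 mm die at about 300 MPa, checking that your probe fits. Start with pellets if the product will be sold as powder.

Tell your boss that this includes the particle-to-particle contacts that will govern real performance.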